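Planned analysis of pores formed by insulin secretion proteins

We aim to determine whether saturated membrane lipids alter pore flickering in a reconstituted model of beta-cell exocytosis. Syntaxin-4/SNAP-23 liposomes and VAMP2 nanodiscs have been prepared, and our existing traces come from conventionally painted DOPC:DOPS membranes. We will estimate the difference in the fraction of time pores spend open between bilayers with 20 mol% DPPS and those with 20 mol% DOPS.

This estimate is meaningful only if DPPS reaches the membrane. It is too insoluble in decane for dependable painting, even with warming, and a soluble unsaturated substitute would erase the contrast. All analyzed membranes, including new DOPS controls, will therefore be made as follows.

1. Suspend the lipids at 30 mM in pure water, and add 1 µL of t-SNARE liposomes to 5 µL.
2. Place the mixture over the aperture and desiccate under vacuum for one hour with the cup lying flat.
3. Mount the cup, add 25 mM HEPES, 10 mM KCl, pH 7.4, and push on its top to open the blocked hole.
4. Add 25 mM HEPES, 100 mM KCl to the cis side, then reseal using a brush dipped in lipid-free decane.
5. Replace the cis buffer, verify thinning and a quiet baseline, and introduce nanodiscs.

Open fraction will be calculated per bilayer. These t-SNAREs may not withstand drying, so DOPS runs will come first. DPPS content will be reported as nominal and checked by loss of the synaptotagmin-1 calcium response in companion neuronal SNARE bilayers.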